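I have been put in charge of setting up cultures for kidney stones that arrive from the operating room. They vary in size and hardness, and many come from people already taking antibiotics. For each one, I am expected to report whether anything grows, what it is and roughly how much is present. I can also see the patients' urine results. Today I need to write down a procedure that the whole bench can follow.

The arithmetic tells me where to be careful. If I plate 10 µL out of 1 mL, a hundred freed organisms give me one colony on average. Some positive stones yield little more than that, so how finely I break them can decide the report. Heavily colonized stones will usually grow regardless, but a quick hand grind could cost me about one positive in four, probably because survivors stay inside the chunks.

I will use bead beating. I do wonder about killing cells, but a single brief cycle seems to come out ahead, with Gram-negative bacteria, Gram-positive bacteria and yeast all recoverable.

1. I will try spare fragments first, to find the shortest run that makes a slurry on our machine.
2. I will weigh each specimen into a reinforced tube with metal beads and 1 mL of sterile 30% glycerol in phosphate-buffered saline, and prepare a blank alongside.
3. I will beat it once, with 15 seconds at about 8,000 rpm as my starting setting.
4. I will spread 10 µL on blood agar and 10 µL on MacConkey agar. Chilling and spinning beforehand should be unnecessary.
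5. I will incubate at 37°C in 5% carbon dioxide for 48–72 hours.
6. I will identify even a lone colony and report CFU/mL as colonies times 100.
7. I will compare sparse isolates with the blank and the urine. A urine match is reassuring, whereas an unmatched environmental species suggests contamination.

The evidence for the size of the benefit is slim, and thorough grinding might close some of the gap. To check, I can randomize equal-mass portions to each method and apply the exact McNemar test to the disagreements. Six in one direction and none in the other would reach significance.

My reports should note that anaerobes and some fastidious organisms will be missed, and that the clinical meaning of sparse growth is unsettled.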